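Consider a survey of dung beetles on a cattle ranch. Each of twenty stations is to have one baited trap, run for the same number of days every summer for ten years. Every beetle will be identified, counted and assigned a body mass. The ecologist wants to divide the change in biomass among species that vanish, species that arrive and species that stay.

A hasty analysis would count every missed species as lost, although two catches differ even in an unchanged community. Subtracting a null made by shuffling beetles between years, with annual totals fixed, then understates decline, since the null retains the drop in numbers.

Build the baseline within a year. From a catch of N beetles, draw k from a Poisson distribution with mean N/2, redrawing if either half would be empty. Put k random beetles in one half and the rest in the other. Loss is minus the biomass of species unique to the first half, gain is the biomass of those unique to the second, and the remaining difference belongs to shared species. This is lag zero. Compare years with these same halves, and regress each component's signed square root on lag, including zero.

Halves are not an established substitute for replicate traps, so run paired traps at several stations. Pool each pair and split it repeatedly. Use halves if the real losses and gains lie within the splits' range, and true replicates if they are consistently larger.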